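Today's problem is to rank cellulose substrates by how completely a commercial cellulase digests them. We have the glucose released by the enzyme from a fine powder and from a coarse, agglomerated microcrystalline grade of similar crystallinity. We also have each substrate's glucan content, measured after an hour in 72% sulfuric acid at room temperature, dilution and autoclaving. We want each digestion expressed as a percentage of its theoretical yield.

Look at the denominator first. Percentage conversion is 100 × 0.90 × glucose released ÷ starting glucan, so underestimating glucan flatters the enzyme. Certain coarse grades, Emcocel HD90 among them, are incompletely hydrolysed after a swell that works for equally crystalline fine powders. Your ranking could therefore reflect an error in the acid assay.

To repair it, ball-mill and dry an analytical portion, leaving the enzyme's substrate as supplied. Swell weighed triplicates of about 5 mg in 50 µL of 72% acid for four hours at room temperature. Then add 1.45 mL of water, autoclave for an hour at 121 °C with recovery standards, and check for sediment. Calculate recovery-corrected glucan against the dry weight.

Will the extra hours destroy the minor sugars? You should see appreciably more glucose with little change in xylose or mannose, but the evidence is slim, so run a one-hour set and the fine powder alongside. Several percent of the mass may still elude you. Report that gap as an uncertainty in theoretical yield, and distrust rankings that hinge on smaller differences.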